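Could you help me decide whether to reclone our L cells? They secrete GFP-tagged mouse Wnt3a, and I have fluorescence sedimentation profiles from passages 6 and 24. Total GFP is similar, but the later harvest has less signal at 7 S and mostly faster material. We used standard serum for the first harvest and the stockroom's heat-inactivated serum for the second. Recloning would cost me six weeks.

Hold off, because the serum change could explain this. Inactivation at 56 °C weakens formation of the 7 S Wnt3a–afamin complex, leaving mainly large assemblies. Grow both passages with a single serum lot prepared three ways: unheated, heated, and heated with purified afamin added afterward. Run the media unconcentrated and detergent-free, then compare fractional peak areas. If 7 S follows serum treatment and afamin rescues it at both passages, keep your cells. Even healthy preparations are about half large assemblies, which seem to remain active and can be dispersed by Wnt-binding proteins.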